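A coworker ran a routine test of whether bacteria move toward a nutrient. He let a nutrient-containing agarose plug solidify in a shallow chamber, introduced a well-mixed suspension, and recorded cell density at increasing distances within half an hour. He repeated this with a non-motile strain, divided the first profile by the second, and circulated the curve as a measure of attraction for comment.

Recalculate the curve against swimming controls. Use the responsive strain with a buffer-only plug, and a motile mutant lacking the relevant receptor with the nutrient plug.

Although non-motile cells sound like a flat baseline, expect them to be nearly absent beside the gel and to level off farther away. The likely reason is that the suspension, however well mixed, fails to displace a still layer of liquid around the plug. Swimmers cross it in seconds, whereas non-swimmers may need longer than the whole assay. Dividing by their scarce counts can create a large peak without any attraction. Their absence should not be read as repulsion either.

Image about four plugs per condition at matched times. Count in strips no wider than 10 µm, starting from the gel itself, normalize each profile to its distant level, and take the ratio of test to swimming control.

This gap has been described in just one chamber design. To check for it, see whether non-swimmers and cell-sized beads both leave a clear band immediately after loading around a nutrient-free plug.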